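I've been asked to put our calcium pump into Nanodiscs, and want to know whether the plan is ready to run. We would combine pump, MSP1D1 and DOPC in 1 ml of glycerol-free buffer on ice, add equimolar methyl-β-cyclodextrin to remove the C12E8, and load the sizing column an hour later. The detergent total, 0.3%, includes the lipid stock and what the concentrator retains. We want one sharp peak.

The obvious worry is uncounted detergent, but both hidden sources are already in the total.

What gives me pause is that one process is triggered abruptly while another, which must accompany it, is left to run cold. When whatever keeps components dissolved vanishes faster than they can rearrange, they may settle into poor assemblies. Being free to move doesn't mean moving fast enough.

Here the cyclodextrin probably captures C12E8 before chilled lipid can exchange into proper discs. Whatever the explanation, cold assembly by this method gives fewer, less uniform empty discs. I don't know the penalty with a pump inside, but I could get a low, broad peak and wrongly blame the protein.

So the plan needs changing: DOPC is fluid on ice, but that doesn't ensure good assembly. I'll prewarm the mixture for 5 minutes at 30 °C, add cyclodextrin to 5.6 mM in one portion, mix immediately and hold it there for 15 minutes. I'll try an aliquot first, resolubilising the discs with detergent and substrate to compare turnover per enzyme with the starting material. Chilling comes after assembly, with 20 minutes at 100,000 × g and 4 °C, then a cold column without detergent.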